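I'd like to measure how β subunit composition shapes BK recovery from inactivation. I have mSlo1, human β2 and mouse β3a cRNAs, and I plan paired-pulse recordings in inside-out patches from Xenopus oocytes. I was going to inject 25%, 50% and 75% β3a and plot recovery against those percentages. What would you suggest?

Your currents come from subunits competing for four sites per channel, and in oocytes human β2 outcompetes mouse β3a roughly sixfold per unit of cRNA. All three mixes would be mostly β2.

Use β2:β3a ratios of 1:4, 1:8, 1:12 and 1:24, with β2:α at 1:1 by weight. Convert the β2 and β3a doses, Q2 and Q3, into the β2 fraction p = sQ2/(sQ2 + Q3). Fit one advantage factor, s, to trypsin's removal of inactivation across all mixes, using digestion time constants from each subunit alone. Then plot recovery against p.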